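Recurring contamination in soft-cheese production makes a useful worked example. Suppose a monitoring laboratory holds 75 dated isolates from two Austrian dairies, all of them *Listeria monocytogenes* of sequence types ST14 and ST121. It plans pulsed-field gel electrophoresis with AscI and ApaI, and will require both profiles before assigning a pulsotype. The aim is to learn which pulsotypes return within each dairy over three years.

Requiring two profiles understates persistence when a collection contains strains that type with AscI but not ApaI, as some long-recurring dairy *L. innocua* do. This collection contains only Austrian dairy *L. monocytogenes*, which types with both enzymes, so the requirement removes no such group.

The laboratory should proceed as planned. It should run both digests, repeat any faulty lanes, and group isolates that are indistinguishable in both profiles. It should then report each pulsotype's first and last dates within each dairy, using a stated persistence threshold such as six months.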